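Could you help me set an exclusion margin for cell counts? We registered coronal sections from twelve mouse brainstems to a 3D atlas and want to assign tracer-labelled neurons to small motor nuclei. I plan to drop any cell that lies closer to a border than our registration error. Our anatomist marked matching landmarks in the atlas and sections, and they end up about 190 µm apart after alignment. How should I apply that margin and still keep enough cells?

Hold off on that margin. It includes your anatomist's placement error, which can be several times the registration error, and remarking would miss her consistent mistakes.

Reslice the atlas, distort the slices with saved transforms, and register them with unchanged settings. Have her mark the unregistered slices blind. With true mapping G, estimated mapping T, atlas landmark a, true slice position s and her mark h, report annotator error |G(h) − a|, algorithm error |T(s) − G(s)| and combined error |T(h) − a|.

Simulated algorithm error is optimistic, so check your counts across margins from that value up to 190 µm.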